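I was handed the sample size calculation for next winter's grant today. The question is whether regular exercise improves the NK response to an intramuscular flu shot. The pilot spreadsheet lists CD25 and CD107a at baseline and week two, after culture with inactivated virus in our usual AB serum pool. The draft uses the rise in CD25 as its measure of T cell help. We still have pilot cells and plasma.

Before calculating anything, I need an endpoint that can move. Our pool comes from adults, whose influenza IgG will already support both markers before vaccination. CD25 also tracks IgG and type I interferon, with no detectable reliance on IL-2. I would be budgeting for a tiny change in the wrong quantity.

I'll request a rerun with one serum lot, half untreated and half passed over protein G, each used at 10%. My cellular outcome will be the IFN-γ percentage above its no-antigen control, week two minus baseline, within each medium. I need its mean and variance by cytomegalovirus status, because seropositive recruits will probably show little boost and their share will affect enrollment.

Antibody effects need their own estimate. For that I'll put each person's two plasmas on the same baseline cells and read CD107a, separating any different vaccine types. It may rise after injection, but other groups' findings are inconsistent, so I'll check the sign here. I'll also confirm that anti-IL-2 lowers our IFN-γ relative to isotype. Then I can calculate numbers.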